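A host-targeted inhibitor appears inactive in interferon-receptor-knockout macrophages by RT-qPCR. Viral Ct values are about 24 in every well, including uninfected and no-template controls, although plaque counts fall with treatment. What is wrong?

Your qPCR is almost certainly contaminated, most likely with amplicon or plasmid standard in a shared reagent. A Ct of 24 without template means that background is masking any treatment effect, so trust the plaques for now.

If you use SYBR, check the melt curve or run a gel first. A product matching the positive control indicates contamination, while a smaller, lower-melting one suggests primer dimers, which call for less primer or a redesign. Then run no-template controls with old and fresh reagents, with and without reverse transcriptase. Signal without the enzyme means contaminating DNA.

Replace the water, primers, probe and master mix, clean surfaces and pipettes with 10% bleach followed by water, and set up with filter tips away from PCR products. Retest your stored RNA with an extraction blank and uninfected samples, repeating the extraction or experiment if those remain positive. If contamination persists, move to an amplicon outside the old product and plasmid insert. Using dUTP with UNG helps prevent future carryover.

Once the controls are clean, measure both cellular and supernatant RNA, and check viability. A host-targeted inhibitor that blocks assembly, release or infectivity can lower plaque counts while leaving intracellular RNA unchanged.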